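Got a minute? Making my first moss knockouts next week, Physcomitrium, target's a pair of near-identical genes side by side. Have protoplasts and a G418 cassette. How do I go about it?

Take both genes out with one construct, since either would probably cover for the other. Put about 1 kb of unique sequence from each outer side of the pair around your G418 cassette, checking that nothing else is annotated between them. Cut the fragment free of its backbone.

Use fresh protoplasts from protonema about five to seven days old. Mix 15 to 30 µg of linear DNA with 300 µl of cells at roughly 1.5 million per ml, add an equal volume of PEG solution, and heat shock for five minutes at 45°C. Dilute gently, rest overnight in the dark, and plate on cellophane over mannitol regeneration medium.

After about a week, move the cellophane to G418 at 25 to 50 µg/ml. Give them two weeks on, two off, then select again, because many early survivors carry unintegrated DNA. Include a no-DNA control, plated with and without drug, to check killing and regeneration.

Screen 30 or so stable lines for both junctions and for loss of the coding sequence, using primers that recognise both genes. Keep three independent lines, ideally with a single cassette, and check ploidy by flow cytometry, since PEG can fuse protoplasts. If the deletion is long or targeting is poor, add Cas9 with a guide at each end.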